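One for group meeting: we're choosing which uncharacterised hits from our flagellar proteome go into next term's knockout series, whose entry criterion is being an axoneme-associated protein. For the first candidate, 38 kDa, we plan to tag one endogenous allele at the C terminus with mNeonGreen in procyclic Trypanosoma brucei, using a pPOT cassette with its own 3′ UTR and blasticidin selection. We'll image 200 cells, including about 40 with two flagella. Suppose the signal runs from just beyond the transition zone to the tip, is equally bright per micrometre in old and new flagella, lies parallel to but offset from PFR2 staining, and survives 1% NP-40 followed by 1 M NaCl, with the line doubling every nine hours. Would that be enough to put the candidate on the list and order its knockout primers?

The main thing I'd want to exclude is a neighbouring structure that looks like the axoneme by light microscopy. A membrane or matrix protein should leave in NP-40, and most intraflagellar transport material should go too. Salt resistance alone isn't decisive, because the paraflagellar rod also survives 1 M NaCl, and some attachment zone material can remain. But a rod protein should overlap PFR2 and begin about where the flagellum leaves the pocket, whereas yours is offset and begins just beyond the transition zone. The attachment zone also starts further along, and it ends with the cell body, short of the free tip.

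Could the offset be optical? You'd be comparing mNeonGreen with an antibody in another channel, so a registration error could separate two coincident lines. It would move the whole line, though, and couldn't lengthen it to reach both the transition zone and the tip. The proximal start supports the axoneme independently.

Then there's how well the fusion represents the native protein. It carries roughly 27 kDa of tag on a 38 kDa protein, and the cassette's 3′ UTR may change its expression. That could plausibly give a cytoplasmic pool or failed targeting, but it is a poor explanation for salt-resistant binding along one particular structure, especially when the untagged protein already turned up in your flagellar proteome. Equal brightness per micrometre in old and new flagella fits incorporation during assembly, and about 40 such cells is ample to see that pattern. The nine-hour doubling time gives no hint of toxicity. It doesn't prove that the fusion is functional, since an untagged allele remains, but your criterion is association, and function is what the knockout will test.

None of these alternatives fits the observations taken together. If you get that result, I'd be highly confident that the protein is axoneme-associated, so put it on the list and order the primers.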